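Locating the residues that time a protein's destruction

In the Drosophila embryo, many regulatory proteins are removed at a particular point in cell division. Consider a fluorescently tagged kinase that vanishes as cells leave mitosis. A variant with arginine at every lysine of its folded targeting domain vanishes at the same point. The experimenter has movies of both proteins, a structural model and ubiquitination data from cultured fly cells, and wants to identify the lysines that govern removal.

The effects of substitutions need not add up. One replacement may protect a protein, yet lose that effect when neighboring lysines are replaced too. Impaired folding is one conceivable reason, and altered modification is another. Neither the cause nor the prevalence of this behavior is established, but it means that timely loss of the variant leaves the targeting domain untested at the level of individual residues.

A sound search therefore uses few substitutions per construct. Select the lysines ubiquitinated in cultured cells, including those in the targeting domain, and prepare single mutants plus one small combined mutant. Measure each against wild type before mitotic exit. Low abundance at that stage makes later disappearance a poor guide, while ordinary abundance still leaves masking possible.

In several independent fly lines, determine what fraction of cells remain fluorescent just after division. When the combined mutant persists, separate the leading candidate from its companions and test both parts. Persistence of the candidate alone, with normal loss of the other construct, assigns the effect to that residue. Verify normal localization, and reserve the term ubiquitin acceptor for sites confirmed biochemically in these cells.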